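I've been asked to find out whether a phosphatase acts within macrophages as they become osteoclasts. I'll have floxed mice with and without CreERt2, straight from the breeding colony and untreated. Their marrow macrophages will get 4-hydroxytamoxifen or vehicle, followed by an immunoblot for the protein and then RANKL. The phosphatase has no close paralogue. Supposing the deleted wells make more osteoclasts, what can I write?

The usual approach is to compare deleted and control cultures and assign the difference to the gene's action in those cells. Its flaw appears when the gene was removed throughout the animal before harvest. Then a difference might have been carried over from the mutant environment, or might date from an earlier progenitor stage.

My mice are untreated, though. The cells will develop with the gene intact and lose it in the dish, once they are already macrophages. The ordinary reading applies, and I can go ahead as planned.

I'll start the marrow on non-treated dishes in alpha-MEM containing 15% fetal bovine serum, 1x GlutaMAX, 1x penicillin-streptomycin and 30 ng/mL M-CSF. The M-CSF stays in for the whole experiment. On day 3, I'll move the cells to six-well plates.

On day 6, I'll divide every preparation between 300 nM 4-hydroxytamoxifen and vehicle. That gives me four groups. Vehicle-treated Cre-positive cells provide a baseline from the same mouse, and the Cre-negative pair shows what the drug does by itself. On day 9, everything goes into fresh medium, and on day 12, I'll take lysates for the blot to confirm that the protein is gone.

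That same day, I'll seed 96-well plates at 2,000 cells per well with 50 ng/mL RANKL, leaving some wells on M-CSF alone. They need feeding every three days. I'll read resorption on a hydroxyapatite plate seven days after seeding, then count TRAP-positive multinucleated cells and assay secreted TRAP at 10–14 days after seeding.

If the protein is lost and osteoclast formation rises specifically in the Cre-positive cells given 4-hydroxytamoxifen, I'll write that the result supports a cell-intrinsic role for the phosphatase in restraining differentiation from the macrophage stage onward.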